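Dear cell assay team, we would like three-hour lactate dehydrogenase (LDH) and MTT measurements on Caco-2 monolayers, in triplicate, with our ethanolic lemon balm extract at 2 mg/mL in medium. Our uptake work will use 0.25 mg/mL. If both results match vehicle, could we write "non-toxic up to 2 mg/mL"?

Unfortunately not. "Up to" assumes that effects grow with dose, which can fail for anything that dissolves poorly and gathers into particles. Some flavonols, for instance, halt Staphylococcus aureus at intermediate concentrations but not at higher ones, possibly because they aggregate. Your statement could similarly declare a damaging range safe, including your own working dose.

An ethanolic extract can leave LDH at baseline at a high dose yet damage membranes at an eighth of it, probably because harmful components precipitate when concentrated. MTT can remain normal meanwhile. Please send enough for twofold dilutions from 2 to about 0.03 mg/mL. We'll hold ethanol constant, include full-lysis controls, and check solubility by absorbance before and after spinning. You can then claim tolerance for the tested doses below the first LDH failure.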